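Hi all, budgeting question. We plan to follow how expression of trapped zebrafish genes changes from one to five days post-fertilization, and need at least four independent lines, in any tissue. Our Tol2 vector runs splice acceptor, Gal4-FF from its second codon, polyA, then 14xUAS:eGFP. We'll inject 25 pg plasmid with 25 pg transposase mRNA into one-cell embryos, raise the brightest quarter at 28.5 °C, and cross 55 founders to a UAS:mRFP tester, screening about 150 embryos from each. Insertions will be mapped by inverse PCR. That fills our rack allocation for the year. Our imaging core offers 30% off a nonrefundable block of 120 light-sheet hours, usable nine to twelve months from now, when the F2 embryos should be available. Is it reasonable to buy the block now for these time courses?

The discount pays only if you use more than 84 of the 120 hours, so what matters is whether you will have lines to image. Timing is plausible, since two generations at a typical three months each leave some slack. Mapping is unlikely to hold you up, and 150 embryos per founder should catch transmission of even a few percent. Persistent Gal4 and GFP will blur any decline in expression, but that limits interpretation more than bookings.

Yield is harder to dismiss. Four lines from 55 founders is about one per fourteen, which sounds modest for Tol2. But your Gal4-FF has no start codon, so it must land in an expressed gene, in the right orientation and frame, and make a fusion protein that reaches the nucleus and activates UAS. Gal4-FF is also a weaker activator than Gal4-VP16. That reduces toxicity, but scarce or partly functional fusions might never give visible signal. Nothing you describe measures how often this construct clears all those hurdles.

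Would raising the brightest quarter protect you? It probably enriches for DNA delivery, but the UAS:eGFP sits on the injected plasmid, where it can leak or respond to nearby enhancers without any Gal4. You could fill the rack with convincingly green founders and discover only at the tester cross that few turn on mRFP. By then the money and the year's space would be committed.

The tester can expose that risk within a week or two. Inject your vector into UAS:mRFP embryos alongside a version with frameshifted Gal4, and compare the frequency of red cell patches. Little excess over the control would argue for fixing the vector before raising fish. A clear excess would show that trapping works, though it would not establish germline yield.

I would not buy the block now. I am fairly confident of that, because the yield is unknown, although it may prove adequate. Run the injection comparison first, and book hours once you have mRFP-positive F1 lines, even at full price.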